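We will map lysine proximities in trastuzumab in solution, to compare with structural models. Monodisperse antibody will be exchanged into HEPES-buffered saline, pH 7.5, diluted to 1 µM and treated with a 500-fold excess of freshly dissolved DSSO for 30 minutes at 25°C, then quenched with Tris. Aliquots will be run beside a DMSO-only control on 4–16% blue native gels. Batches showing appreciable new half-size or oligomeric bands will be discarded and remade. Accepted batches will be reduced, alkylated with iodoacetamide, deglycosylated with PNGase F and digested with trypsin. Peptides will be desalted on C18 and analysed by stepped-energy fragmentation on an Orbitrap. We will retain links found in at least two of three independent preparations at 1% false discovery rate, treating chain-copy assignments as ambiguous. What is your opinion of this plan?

The most damaging outcome would be a reproducible set of links between separate antibodies that you interpreted as contacts within one molecule. At 1 µM, with monodisperse starting material, such links should be uncommon. A covalent dimer would also remain a dimer on a blue native gel, where roughly 300 kDa separates well from 150 kDa. Native gels cannot distinguish covalent from noncovalent association, but you reject new oligomers of either kind, so that does not weaken your screen. Trastuzumab is basic, but bound Coomassie should supply enough negative charge for it to migrate.

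What the gel cannot show is distortion within a molecule that remains monomeric. Your 500-fold excess sounds large, but it amounts to 0.5 mM DSSO, or roughly five to six reagent molecules per lysine, with some lost to hydrolysis. That is an ordinary dose for 30 minutes, and IgG domains are stable and disulfide-braced, so widespread unfolding seems unlikely. The flexible hinge may allow brief approaches between Fab and Fc to be captured. Those are still proximities sampled in solution, although a single static model need not satisfy them all.

The chemistry is also compatible from step to step. Exchange into HEPES removes competing formulation components, and Tris is added only to quench. DSSO has no disulfide, so its links survive reduction and alkylation, while stepped-energy fragmentation suits its cleavable spacer. Removing the glycan afterwards simplifies identification without disturbing the structure being crosslinked. Modified lysines resist trypsin, which may cost some coverage but should not invent contacts. Finally, identical chain copies make some links impossible to assign within or between chains, and you already treat those as ambiguous.

I would go ahead as planned. The remaining risks mainly concern incomplete coverage and normal antibody flexibility, and I am fairly confident that the retained links will give you a sound set of lysine proximities to compare with your models.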